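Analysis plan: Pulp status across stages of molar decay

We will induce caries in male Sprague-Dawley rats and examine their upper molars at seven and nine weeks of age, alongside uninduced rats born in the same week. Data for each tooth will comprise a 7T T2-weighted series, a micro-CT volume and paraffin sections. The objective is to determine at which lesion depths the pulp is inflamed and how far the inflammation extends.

High signal restricted to a horn will be coded as nondiagnostic. It is present in almost all sound, uninflamed molars at these ages and also under moderate lesions that contain inflammatory cells. Counting it as positive would classify most controls as diseased.

One assessor will assign micro-CT stages of moderate (middle-third dentin), deep (inner-third dentin) or exposed. Another will compare MRI with age-matched controls, all acquired with a 3500 ms repetition time, 36 ms echo time and 0.3 mm slices.

Once these assessments are combined, markedly wider coronal brightness beneath deep unexposed lesions will be interpreted as inflammation. Dark pulp around exposures will also be interpreted as inflamed, with involvement extending past its margin. Absent root canal signal alone will not count. These readings are workable but lack a validated cutoff and established accuracy. Masseter-normalized peak signal will not be used to distinguish unexposed lesions from controls.

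The shallowest stage with pulpitis, and all severity grades, will be determined from sections stained for CD43 and CD68.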